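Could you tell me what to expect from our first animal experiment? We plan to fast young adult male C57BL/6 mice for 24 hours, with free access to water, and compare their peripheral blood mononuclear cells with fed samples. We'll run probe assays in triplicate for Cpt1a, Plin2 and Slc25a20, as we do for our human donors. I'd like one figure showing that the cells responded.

You are keeping the readout while changing the species. An indicator is established under particular conditions, and even when two animals undergo much the same physiological change, their cells may register it in different transcripts. An assay can then work flawlessly and still give a misleading verdict.

Your indicators are three PPARα targets, and your confidence in them comes from donors. In mouse cells after 24 hours, you may get two flat bars, for Cpt1a and Slc25a20, and a downward one for Plin2. That figure would suggest a failed fast, or even swapped labels, when neither had happened. This is an empirical pattern with no known explanation, and it hasn't appeared consistently across laboratories, so test it in a small pilot.

Build the figure around the SREBP-1 lipid synthesis pathway instead, expecting Srebf1, Insig1 and Scd1 to decline. Take the fed sample two hours after lights-on, because a partly fasted baseline could conceal the decline, and the fasted sample at that hour about a week later. Let the pilot tell you the effect sizes. Alongside expression, plot independent evidence of fasting: lower glucose and insulin, β-hydroxybutyrate near 1 mM and weight loss of around 13%.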